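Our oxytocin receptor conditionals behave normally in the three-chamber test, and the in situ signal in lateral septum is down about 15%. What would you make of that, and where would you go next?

I wouldn't read the normal behavior as evidence that septal receptors are dispensable, because you don't yet know how many cells have lost them. A 15% drop could be ordinary in situ variation or real partial deletion. I would consider three explanations, in this order:

1. Cre may reach only some Oxtr cells, leaving those fully deleted and enough intact to support the behavior. If your in situ is chromogenic, the deleted fraction could be well above 15%, because the stain is nonlinear and positive cells can mask negative neighbors. Run RNAscope for Oxtr with Cre or a reporter, and count positive cells in three or four mice per genotype. Poor overlap in Cre mice with intact Oxtr calls for another driver or a virus.
2. The probe may detect transcript that survives recombination. Check its position against the loxP sites, and use a probe or qPCR assay within the floxed region.
3. The test may miss a real deficit. Sociability often survives oxytocin receptor loss, while social recognition tends to be more sensitive.

Check the probe map today, then run receptor autoradiography on fresh-frozen sections if you can, since it measures binding directly and Oxtr antibodies are unreliable.

If deletion is poor, inject AAV-Cre bilaterally into the lateral septum of floxed adults, with AAV-GFP controls, and wait three to four weeks. This also avoids developmental compensation. Once the loss is confirmed, test familiar versus novel mouse discrimination after 30 minutes and 24 hours, scored blind and with sex accounted for.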